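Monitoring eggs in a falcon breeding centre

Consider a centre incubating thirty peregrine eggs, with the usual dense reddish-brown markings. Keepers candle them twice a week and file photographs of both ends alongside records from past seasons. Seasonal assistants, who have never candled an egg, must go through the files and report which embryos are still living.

In a living egg of sufficient age, the air cell meets the darker contents along a clean line, and after death decomposition smears that line. This change can show through pigment that conceals vessels and blood rings. The familiar poultry practice of looking for vessels therefore risks condemning healthy falcons.

Give assistants age-matched reference pictures and have them locate the bright space at the blunt end. They should record a smooth, sharp border as alive, a hazy border or vague cavity as not alive, and a bad photograph as unreadable. Absent vessels do not count against an egg. In doubtful cases, a uniformly dark, distinctly edged shadow at the pointed end supports life. Its size is unhelpful, since decayed yolk also casts a large shadow.

Haziness also occurs in infertile eggs and early in development. Use past eggs that hatched to find when the line becomes dependable.

Support comes from a single species, and the cue is unproven alone. Check assistants blind against known outcomes, and have an experienced keeper candle any egg again before removal.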